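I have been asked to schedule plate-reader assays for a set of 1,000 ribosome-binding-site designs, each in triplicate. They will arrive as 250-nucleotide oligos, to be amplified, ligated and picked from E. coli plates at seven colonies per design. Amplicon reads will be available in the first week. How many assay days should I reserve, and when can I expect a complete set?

My calendar depends on how much of a mixture survives joint processing, and my earliest count comes before that processing ends. Recovery can vary greatly between sequences, and more sampling doesn't undo it. Genome assemblers that start from short reads can omit gene clusters from very GC-rich bacteria despite deep coverage, possibly because of library bias.

Cloning is my vulnerable stage. If I schedule from the amplicon, I risk booking days for clones that I won't have, and leaving no time to replace them.

Even a balanced, equal-length pool can come out of cloning badly skewed, for unknown reasons. The amplicon forecast is my best case, perhaps 10 to 45 percentage points too high. I'll provisionally book for 500 designs, or 1,500 wells plus controls. Before picking, I'll scrape well over 7,000 colonies from spare plates, sequence their plasmids with minimal amplification, and fix the dates from that forecast. As extra picks barely recover depleted designs, I'll leave a later block for resynthesising and assaying them.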